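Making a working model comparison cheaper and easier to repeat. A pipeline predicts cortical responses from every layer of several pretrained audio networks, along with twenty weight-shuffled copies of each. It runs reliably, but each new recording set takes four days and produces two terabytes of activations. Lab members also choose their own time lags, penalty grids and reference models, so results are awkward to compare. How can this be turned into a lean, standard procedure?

I'd cut the control copies to about five, stop storing raw activations, and have everyone run one versioned configuration. The shuffles account for about 95% of your network runs, so that first change alone should bring four days down to a little over one.

1. To measure what training adds, build the controls with each architecture's default initialization and fresh normalization statistics. Shuffling can lose stimulus information and inflate that benefit. The effect varies, so compare both on one dataset, then reserve shuffles for asking whether the weight distribution alone suffices.
2. Subsample twenty seeds once to confirm that five give the same conclusions, then fix those seeds. Keep twenty for close final comparisons.
3. Extract features once per stimulus set, cached by stimuli, checkpoint, control type, seed and preprocessing. New recordings with the same sounds then need only regression.
4. Downsample to the response bins during extraction and keep about 250 principal components per layer, fitted on training or separate sounds. Use random projections if PCA is too slow.
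5. Keep five or six evenly spaced layers, unless layer preference is the question.
6. Standardize on z-scored features, five folds of whole sounds, and nested selection of layers and penalties (1e-2 to 1e8). Lags of 0 to 250 ms suit most electrophysiology. Reuse one SVD per training split across all penalties and channels.
7. Always report the same log-mel or cochleagram baseline and noise ceiling, stamped with the configuration version. Check that early control layers roughly match a regression on their network's own input. Custom analyses can run alongside.

Before deleting anything, rerun one finished dataset and check that the trained networks' rankings hold and their scores agree within about 0.01. If they don't, restore components or layers first.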